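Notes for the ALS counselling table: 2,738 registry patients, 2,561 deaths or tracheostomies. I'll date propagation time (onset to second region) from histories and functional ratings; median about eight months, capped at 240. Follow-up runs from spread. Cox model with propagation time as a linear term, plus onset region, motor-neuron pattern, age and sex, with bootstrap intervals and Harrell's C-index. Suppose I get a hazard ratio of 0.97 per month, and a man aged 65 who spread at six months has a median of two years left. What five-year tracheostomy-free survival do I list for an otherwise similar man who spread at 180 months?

Let's first see what the model would print. The men differ by 174 months, so their hazard ratio is 0.97 to the power 174, about 0.005. If we roughly assume a constant hazard, a two-year median gives the first man 18% survival at five years. Raising 0.18 to the power 0.005 gives the second man about 99%.

Now we ask what a linear term relies on. It works well for something like age, which spans a moderate range with a fairly steady effect. Propagation time is heavily skewed, with half our patients below about eight months and a thin tail reaching 240. The slope will largely reflect the crowded early range, yet we are assuming that going from 170 to 180 months matters as much as going from 2 to 12. A flattening effect is far more plausible, and compounding the slope over 174 months makes the error enormous.

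We can check this against ordinary mortality. A man of 65 in the general population has only roughly 90% five-year survival. If 65 means age at onset, our man is 80 at spread, and the figure is nearer 70%. The model would have someone with spreading ALS outliving his healthy peers. Starting follow-up at spread correctly avoids guaranteed survival time, but doesn't fix this. Bootstrap intervals would retain the wrong shape, and Harrell's C could look good because it only assesses ranking.

So we shouldn't list 99%. His true survival will be substantially lower, though probably better than the early spreader's, and these numbers cannot tell us the value. We should refit with log propagation time or a restricted cubic spline, then check five-year predictions against Kaplan-Meier estimates in late spreaders, say beyond 60 months. If few patients lie near 180 months, we should list that broader group's observed survival with its interval and size, or mark the cell as not reliably estimable.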